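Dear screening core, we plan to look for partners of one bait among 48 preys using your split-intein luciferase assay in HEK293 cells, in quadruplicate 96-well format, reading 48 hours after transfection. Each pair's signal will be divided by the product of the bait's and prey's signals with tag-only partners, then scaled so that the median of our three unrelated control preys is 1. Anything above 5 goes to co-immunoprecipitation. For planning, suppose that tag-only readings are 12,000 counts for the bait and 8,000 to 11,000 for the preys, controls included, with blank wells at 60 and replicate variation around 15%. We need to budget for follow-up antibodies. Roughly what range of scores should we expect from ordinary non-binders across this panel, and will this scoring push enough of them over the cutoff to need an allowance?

Dividing by a product of two control signals assumes that background scales with both and that both are measured well above the blank. The main danger is a weakly expressed prey, whose tiny denominator turns ordinary background into a high score. Here the lowest tag-only reading is 8,000 counts, more than 130 times the blank, so that danger is absent.

The product could also overcorrect if background is actually additive or independent of the prey. However, with only one bait, its 12,000 counts cancel on scaling to the controls, leaving a prey term that spans just 1.4-fold. Even if raw pair signals did not track that term at all, a control median near 9,500 would put scores between about 0.86 and 1.19. Controls at either extreme would widen the limits only to 0.73 and 1.38.

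Replicate noise adds little. Variation of 15% becomes 7.5% for a quadruplicate mean, or about 11% for a ratio, assuming that tag-only readings are also in quadruplicate. Using only three controls adds a shared scaling error that brings the total to roughly 13%, and their median resists a single aberrant control. A non-binder already at 1.38 would still need a further 3.6-fold excursion to reach 5, far beyond that scatter.

Because intein splicing is irreversible, signal can accumulate over 48 hours from chance encounters, and a prey concentrated in the bait's compartment could score higher than the controls. Nothing stated points to such preys, however, and their signal would reflect real proximity rather than inflation by the formula. Distinguishing that from binding is the ordinary purpose of the co-immunoprecipitation.

Ordinary non-binders should cluster around 1, mostly between 0.7 and 1.4 and nearly all between 0.5 and 2. The exact spread is moderately certain, while confidence is high that the scoring itself will push none of the 48 above 5. Antibodies should be budgeted for the anticipated interactors, with no allowance for scoring artifacts.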